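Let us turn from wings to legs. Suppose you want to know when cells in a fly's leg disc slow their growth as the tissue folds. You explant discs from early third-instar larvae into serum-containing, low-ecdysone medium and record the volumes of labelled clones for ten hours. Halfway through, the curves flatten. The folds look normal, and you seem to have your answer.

Most people would read that flattening as developmental timing, yet an intact explant can slow because of its medium. Extracellular adenosine, which larvae clear enzymatically, can restrain fly cell division. So before claiming a programmed slowdown or supplying insulin, culture siblings from dissection with either vehicle or about 8.3 ng/ml adenosine deaminase. Compare late volume growth and mitoses. This advice comes from qualitative experience with young wing discs, so for legs it needs that pilot. If the enzyme extends growth, the time you measured depended on your culture conditions.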